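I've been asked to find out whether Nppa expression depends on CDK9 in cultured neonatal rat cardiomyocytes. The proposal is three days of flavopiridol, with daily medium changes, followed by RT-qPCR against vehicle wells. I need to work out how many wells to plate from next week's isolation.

Three days is a long time to assume nothing shifts. Whole zebrafish larvae regain normal polymerase II Ser2 phosphorylation over that span despite daily flavopiridol, and their gata4 goes from reduced to elevated. In colon cancer cells on seliciclib, MCL1 mRNA comes back within a day even though phosphorylation doesn't. Neither tells me what rat myocytes do, so they need their own check.

That means RNA and protein wells at about three hours and again on day three, each with matching vehicle wells. I'll blot phospho-Ser2 and total polymerase, and verify that my reference RNA holds steady.

If phosphorylation never drops, I fix the dosing first. If it's equally low both times and the Nppa change persists, day three is usable. Recovered phosphorylation, or an Nppa change that fades, flips or only emerges late, gets written up as a prolonged-exposure response. My best bet for direction is then the earliest demonstrably inhibited sample. Crediting CDK9 will also take a knockdown with measured protein loss, as the drug hits other kinases.

I'll plate for two harvests.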